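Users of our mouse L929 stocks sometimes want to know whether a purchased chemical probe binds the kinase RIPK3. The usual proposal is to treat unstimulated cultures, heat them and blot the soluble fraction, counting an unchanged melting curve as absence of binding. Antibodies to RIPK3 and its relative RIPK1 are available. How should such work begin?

1. Test the known RIPK3 binder GSK′872 first. It gives no detectable shift in unstimulated mouse dermal fibroblasts or U937 cells; should L929 match them, negatives would mislead.
2. Treat triplicates for one hour with vehicle, 20 µM GSK′872 or the RIPK1 control Nec-1s. Heat for three minutes, extending 49–57 °C to cover both proteins' curves.
3. If neither shifts, repair the assay. If RIPK3 shifts reproducibly, proceed, verifying negatives with purified protein.
4. If only RIPK1 shifts, decide by dye-based melting and activity assays on purified RIPK3, because GSK′872 works there.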